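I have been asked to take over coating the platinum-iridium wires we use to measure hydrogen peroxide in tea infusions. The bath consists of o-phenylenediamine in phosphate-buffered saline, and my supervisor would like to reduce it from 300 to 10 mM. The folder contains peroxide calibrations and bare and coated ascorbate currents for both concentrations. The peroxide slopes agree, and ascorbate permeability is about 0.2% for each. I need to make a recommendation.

First I must check whether this film has to trap an enzyme. When glucose oxidase shares the bath, diluting the monomer can remove most of the glucose response while blocking stays excellent. Labs differ on that, so I would check such sensors against 300 mM controls.

Our bath contains only monomer and buffer, and peroxide reacts directly at the metal. There is no enzyme loading to lose. Matching slopes and low permeability are the evidence I need, so I will recommend 10 mM and keep our routine calibrations.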